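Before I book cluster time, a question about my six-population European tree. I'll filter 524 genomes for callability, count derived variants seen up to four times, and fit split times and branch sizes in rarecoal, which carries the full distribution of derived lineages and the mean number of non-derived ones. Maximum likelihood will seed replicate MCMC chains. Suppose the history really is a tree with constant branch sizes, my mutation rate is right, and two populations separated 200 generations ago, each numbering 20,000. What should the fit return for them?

The one approximation to think about is replacing the number of non-derived lineages with its mean. That would bias the likelihood if the number varied widely between genealogies during the period that informs your split. Does it?

With roughly even sampling, you have about 175 haplotypes per population. At a diploid size of 20,000, pairs coalesce at 1/40,000 per generation, so roughly 120 lineages remain after 200 generations, give or take about five. That is a spread of around 4%, and because fluctuations on either side of the mean largely cancel, the resulting error should be smaller still. The count becomes relatively noisy deep in the tree, when few lineages remain, but variants seen at most four times in over a thousand haplotypes mostly arose well before you get that far back. The mean is a good substitute here.

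So book the time. The fit should return a split close to 200 generations and sizes close to 20,000 each, within sampling error, with the replicate chains settling around those values.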